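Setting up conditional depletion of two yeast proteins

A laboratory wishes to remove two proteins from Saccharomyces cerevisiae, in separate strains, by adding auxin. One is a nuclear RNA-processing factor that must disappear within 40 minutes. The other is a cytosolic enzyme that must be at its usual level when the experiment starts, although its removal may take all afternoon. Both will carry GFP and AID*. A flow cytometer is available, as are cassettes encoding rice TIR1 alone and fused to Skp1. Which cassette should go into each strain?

The nuclear factor calls for plain TIR1, and the enzyme calls for Skp1-TIR1. Reasoning from ligase assembly, or from experience in fission yeast, suggests that the fusion should be the more aggressive receptor. In budding yeast it tends to be the gentler one. Plain TIR1 can clear a nuclear protein in roughly twenty minutes, but may lower its resting level by about a third. The fusion largely preserves that level and needs two to three hours.

Confirm each choice as follows.

1. Express each receptor from the same medium-strength promoter. High expression increases leak, which is degradation in the absence of auxin.

2. Attach the degron at a terminus that is dispensable for function. A Cup1 cap on its outer end can limit leak, whereas other caps, such as Sod1, can ruin the signal.

3. Prepare an identically tagged strain with no receptor. From background-subtracted fluorescence without auxin, calculate leak = 1 − F(receptor)/F(no receptor).

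4. Add 1 mM of the auxin NAA in early log phase and plot F(t)/F(0). Treat the receptor-free strain as well, because NAA can modestly lower GFP signal without targeted degradation.

5. Sample the nuclear factor every few minutes and the enzyme over several hours. Cytosolic clearance tends to be slower with either receptor.

6. Among the designs that meet the deadline, retain the one with the lowest leak.

7. Compare abundance and function in tagged and untagged cells without auxin. A tag can disturb a protein even when leak is negligible and growth is healthy.

If the enzyme strain is later used for production, also compare auxin addition before and after the diauxic shift, since premature growth arrest can sharply reduce the titre.

These expectations have a narrow basis in GFP reporters, and the mechanism is unexplained. Repeat the measurements for any other species, fusion design or TIR1 variant.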